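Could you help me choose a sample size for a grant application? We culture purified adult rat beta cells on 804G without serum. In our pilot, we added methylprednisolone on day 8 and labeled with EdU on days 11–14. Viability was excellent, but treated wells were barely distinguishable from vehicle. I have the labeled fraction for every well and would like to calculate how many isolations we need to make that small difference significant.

Don't base the calculation on this pilot. These cells can lose their glucocorticoid response by day 6 while staying viable, so your day 8 start is inconclusive, and more isolations won't rescue it. Repeat with treatment from day 1, or day 3 at the latest, renewing every three days. Keep your day 14 endpoint, since continuous exposure recruits cells for about two weeks. Estimate effect size and variation between isolations from that repeat. Evidence for the window is limited, so also compare early and late starts with equal exposure, equal labeling and age-matched vehicles.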